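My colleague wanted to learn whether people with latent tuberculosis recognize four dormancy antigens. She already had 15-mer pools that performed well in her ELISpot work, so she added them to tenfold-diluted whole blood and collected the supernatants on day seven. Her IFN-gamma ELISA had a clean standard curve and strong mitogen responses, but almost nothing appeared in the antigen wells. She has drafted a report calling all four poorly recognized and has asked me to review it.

I would withhold that conclusion. Pools that work in ELISpot can give almost nothing after a week in whole blood, probably because proteases remove them while the dividing cells still need stimulation. Her mitogen wells say nothing about peptide survival.

She should repeat the cultures with low-endotoxin recombinant proteins at 5 µg/mL, or move her pools to an overnight assay. Since this effect is not firmly established and reports conflict, she should first try a known antigen in both forms at both durations, using sensitized and unexposed donors. Peptides that work only overnight would implicate the format.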